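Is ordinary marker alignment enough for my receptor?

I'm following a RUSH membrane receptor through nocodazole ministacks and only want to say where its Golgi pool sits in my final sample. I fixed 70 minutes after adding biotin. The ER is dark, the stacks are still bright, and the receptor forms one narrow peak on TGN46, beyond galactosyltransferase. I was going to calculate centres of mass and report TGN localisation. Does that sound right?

A centre of mass blends all the fluorescence in a stack, weighting each location by the fraction of cargo there. It describes a real location well when the cargo forms one compact pool.

Trouble comes roughly half an hour into a RUSH chase, while the ER is still delivering. New cargo at the cis side pulls the average back from the TGN, creating an apparent stop at the trans-Golgi. Anyone inferring bypass from that would need a later endpoint, immunogold microscopy and a furin cleavage test.

Your ER is dark at 70 minutes, so that supply has ended, and the narrow peak fits a single pool. Go ahead as planned. Subtract background, find the three centres in each stack, and project the receptor onto the axis from your cis marker to TGN46. Divide its distance from the cis marker by the marker separation, then report the mean and spread as localisation at the TGN at that time.

Experience across labs is mixed, so recheck ER clearance if you change cargo or cells.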